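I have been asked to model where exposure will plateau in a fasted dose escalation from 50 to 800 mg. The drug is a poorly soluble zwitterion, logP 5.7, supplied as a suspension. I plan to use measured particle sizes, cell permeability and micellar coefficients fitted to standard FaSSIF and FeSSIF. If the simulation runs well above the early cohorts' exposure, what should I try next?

Before adjusting anything, I should ask which measured inputs really describe a substitute for the system. A value can be accurate in a pared-down mixture and wrong in the full one, because the missing components alter how the solute is held. Tuning some other parameter then hides the error without removing it.

My coefficients describe micelles without fatty acid, and they largely set the height of the plateau. If they are too large, I could force agreement by enlarging the particles, then wrongly recommend finer milling. I would also underestimate what dosing with food could gain.

Oleic acid can take away about half the fasted solubility of a lipophilic zwitterion, and in fed media the change can go either way with pH. Perhaps it alters micelle charge. With only one compound behind this, it is a suspicion to test.

My next experiment would therefore compare the standard media with matched ones containing oleic acid, at 0.53 mg/mL fasted and 6.5 fed, and cholesterol, at 0.027 and 0.72 mg/mL. I would fit neutral and ionized coefficients for each pair independently, starting from fasted pH 6.5 and fed pH 5. Then I would rerun the cohorts with everything else fixed. If the media are to blame, the supplemented set should bring fasted exposure down towards the clinical values.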